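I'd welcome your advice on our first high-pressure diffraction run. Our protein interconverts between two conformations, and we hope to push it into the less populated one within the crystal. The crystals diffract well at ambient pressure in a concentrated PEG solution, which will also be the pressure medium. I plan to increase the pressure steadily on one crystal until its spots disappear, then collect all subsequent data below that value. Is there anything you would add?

What catches my attention is that you are driving a conformational switch inside a lattice bathed in concentrated PEG. Under those conditions, trigonal H-Ras crystals lose all diffraction on a continuous climb, but give good data above the transition if they have first rested overnight well below it. Nobody has established why. If yours behave similarly, your cutoff could exclude half or more of the usable range, perhaps including the conformation you want.

Your protein may not share this behavior, so begin with the steady climb. If it reaches the pressure you need with good spots and a settled unit cell, simply collect.

If the spots vanish early, see whether a second crystal fails at about the same point. If so, take a fresh one to around two-thirds of that pressure, leave it overnight, and continue upward the next day. The fraction is just an initial guess.

Leave room for that night in your booking. Make the hold routine if it delivers usable data, and otherwise move on to a far slower ramp, a different medium or different crystal packing.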